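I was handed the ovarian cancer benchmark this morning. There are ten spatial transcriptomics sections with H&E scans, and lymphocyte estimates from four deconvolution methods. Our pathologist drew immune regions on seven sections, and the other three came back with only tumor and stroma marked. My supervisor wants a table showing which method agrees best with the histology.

I could turn the drawings into zeros and ones today, but a zero would only mean that nobody drew there. Whole infiltrates can go unmarked, and whichever method finds them would lose points. Calling my target "immune-rich regions" wouldn't help, since even dense ones get missed. I can't assume those three sections are empty either.

First I'll put expression-only estimates beside an image-based lymphocyte map and look for shared hotspots outside the drawings. For each method and section, I'll take unmarked spots above the upper quartile plus 1.5 interquartile ranges, then pool them. I'll mix in as many random spots and some outlined ones.

Above all, I need a second pathologist to grade the shuffled crops from 1 to 3, knowing nothing about their origin or scores. If my candidates beat the random spots on a one-sided rank-sum test and resemble the outlined ones, that points to omissions.

If nobody is available, I'll flag suspect sections and show scores with and without the disputed spots. I won't let predictions rewrite labels.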